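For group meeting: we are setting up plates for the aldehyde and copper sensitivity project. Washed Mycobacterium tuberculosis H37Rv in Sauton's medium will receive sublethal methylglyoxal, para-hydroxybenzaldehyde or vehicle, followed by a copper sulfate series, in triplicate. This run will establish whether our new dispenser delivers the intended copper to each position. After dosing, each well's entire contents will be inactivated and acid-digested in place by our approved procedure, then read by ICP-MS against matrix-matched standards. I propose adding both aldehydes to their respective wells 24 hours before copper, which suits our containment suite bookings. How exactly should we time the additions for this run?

A 24 hour wait will not treat the three arms equally. Methylglyoxal is reactive, can be consumed by the cells and can react with the asparagine in Sauton's medium, whereas para-hydroxybenzaldehyde is chemically more stable. By the time copper arrives, the wells could therefore differ in remaining aldehyde, reaction products and biomass. That would complicate a comparison of copper sensitivity, but this run asks only how much copper the dispenser put in each position.

Could those differences reach that measurement? Reaction products might bind copper, and stressed cells might take up more or less of it. However, the entire well is digested in place, so free, complexed, precipitated and cell-associated copper all enter the same sample, and the acid should recover metal adsorbed to the walls. Evaporation during the wait changes the volume but not the amount of copper, and the result can be calculated per well from the final digest volume.

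The remaining route is through the comparison itself. The aldehyde stocks could carry trace copper that the vehicle lacks, although this should be small at sublethal doses and would not depend on timing. Modest differences in organic content are also unlikely to bias ICP-MS after digestion and calibration against matrix-matched standards.

The proposed schedule is therefore very likely to be fine. Add each aldehyde and the vehicle to their respective wells in one session, dispense the copper series 24 hours later as the bookings allow, and then inactivate and digest by the approved procedure.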